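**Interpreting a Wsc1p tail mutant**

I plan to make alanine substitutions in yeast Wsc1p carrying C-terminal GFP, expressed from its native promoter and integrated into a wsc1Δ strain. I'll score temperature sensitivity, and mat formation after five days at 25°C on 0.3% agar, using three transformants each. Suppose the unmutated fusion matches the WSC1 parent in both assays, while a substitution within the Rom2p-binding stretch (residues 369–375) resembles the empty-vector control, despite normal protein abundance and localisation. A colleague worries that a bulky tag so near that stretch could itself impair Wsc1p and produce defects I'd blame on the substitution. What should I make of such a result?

You should conclude that the substitution disrupts Wsc1p function, and that the altered sequence is needed for growth at high temperature and for mat formation under your conditions.

Your colleague's concern is reasonable in advance, since GFP sits only a few residues from that stretch and could obstruct a binding partner. However, if the tag were causing these defects, the unmutated fusion would show them too. It carries the same tag in the same position, is expressed from the same promoter, and matches the WSC1 parent in both assays. The tag could have a slight cost that these assays miss, but the drop from full rescue to empty-vector behaviour comes with the substitution, which is the only designed difference between the two fusions. You do not need to move or remove the tag to draw that conclusion.

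Normal abundance and localisation also argue against the mutant simply being degraded or failing to reach the cell surface, and agreement among the three transformants would make a stray mutation in one clone an unlikely explanation.

Report it as a loss-of-function substitution in the cytoplasmic tail, showing the parent, unmutated fusion, mutant and empty vector side by side. Given its position, impaired signalling through Rom2p to Rho1p is the natural explanation. Present that as the likely mechanism, since your assays measure Wsc1p function and do not measure binding itself.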